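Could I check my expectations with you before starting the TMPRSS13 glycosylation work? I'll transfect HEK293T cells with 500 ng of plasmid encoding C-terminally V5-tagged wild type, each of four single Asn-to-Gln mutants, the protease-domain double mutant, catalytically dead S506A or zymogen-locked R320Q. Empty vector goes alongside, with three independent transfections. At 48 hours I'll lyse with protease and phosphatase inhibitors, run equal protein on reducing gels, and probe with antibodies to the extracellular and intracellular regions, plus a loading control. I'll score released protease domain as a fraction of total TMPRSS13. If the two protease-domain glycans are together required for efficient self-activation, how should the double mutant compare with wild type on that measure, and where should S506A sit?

Let's follow the protease domain. It starts as part of a membrane-anchored zymogen, and cleavage after Arg320 activates it while leaving it disulfide-linked to the stem. It therefore stays with the membrane-bound chain until our reducing gel releases it as a smaller band. The extracellular antibody can report that band provided its epitope lies in the protease domain, while the intracellular antibody sees full-length protein and N-terminal remnants.

Could V5 distort this? It sits next to the catalytic domain, but it is small and shared by every construct. To create a false result, it would have to impair the double mutant selectively, which is unlikely. If it abolished activity generally, wild type would resemble S506A and we would see that. Because we aren't detecting through V5, clipping of the tag would not erase our signal either.

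Where else could the domain go? Active TMPRSS13 can cut its stem and shed into the medium, which our lysate misses. That would preferentially remove activated wild type and narrow the expected gap. To reverse it, shedding would have to strip away most of the activated pool, so a clear wild-type fragment in the lysate is reassuring. We can save the medium to check, and treat our number as the cell-associated fraction.

If the two glycans are jointly needed, we expect the double mutant to show a clearly lower released fraction than wild type. S506A should sit at or near background, at or below the double mutant and close to R320Q. Its cleavage site is intact, so any small excess over R320Q would suggest cleavage by endogenous proteases. We should calculate each fraction with one antibody in one lane, including slower phosphorylated forms in the total and allowing for the double mutant's bands running several kilodaltons lower. That result would support a requirement for the glycans, whether they act through folding, trafficking or catalysis.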